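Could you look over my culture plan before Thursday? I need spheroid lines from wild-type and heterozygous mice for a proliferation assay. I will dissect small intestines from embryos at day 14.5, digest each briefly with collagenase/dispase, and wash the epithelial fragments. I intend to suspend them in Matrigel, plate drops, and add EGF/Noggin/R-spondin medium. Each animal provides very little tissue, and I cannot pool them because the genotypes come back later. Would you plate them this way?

Embed the fragments directly in Matrigel, just as you propose. The deciding detail is that your donors are embryos.

I would advise differently for a collagenase/dispase digest of adult mouse small intestinal wall. That material often fails to produce fetal-like spheroids unless it spends an hour in liquid medium attaching to set gel before an overlay goes on. You are using the same enzymes, but true fetal epithelium is already proliferating and forms spheroids readily inside gel. Attaching it first is unnecessary, and aspirating the unattached material could waste some of your small sample.

On Thursday, keep each intestine in its own labelled tube and save tissue for genotyping. Mix the washed fragments with cold Matrigel, plate small drops, let them firm up at 37°C, and add your complete medium. Maintain R-spondin at every feed, since fetal spheroids require it even though the adult-derived lookalikes can grow without it. Passage once the spheres have expanded, and run the proliferation assay on both genotypes at the same passage number.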